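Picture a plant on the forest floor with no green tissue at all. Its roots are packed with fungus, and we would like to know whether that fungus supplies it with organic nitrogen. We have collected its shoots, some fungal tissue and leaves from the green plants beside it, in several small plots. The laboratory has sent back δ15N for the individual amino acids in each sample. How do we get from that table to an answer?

Follow glutamic acid (Glu) and phenylalanine (Phe) one at a time. You learned from animal food webs that Phe keeps the value of the diet. In plants that feed on fungi, expect it to sit roughly 10–20‰ above the fungus, while Glu hardly moves.

Think about what that does to Glu minus Phe. The fungus has raised the first term, and the plant raises the second. The gains cancel, and the calculated trophic position resembles that of any green plant.

So, for each amino acid, take the shoot's δ15N and subtract the mean for the green plants in its plot. Then take the shoot's value again and subtract the fungus. You have support for organic nitrogen uptake if both amino acids stand clearly above the scatter of the neighbours, and Phe has gained more over the fungus than Glu has.

Few fungal partners have been measured, so check your answer against bulk δ13C, δ15N and nitrogen concentration. And remember that proof of transfer takes a tracer.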